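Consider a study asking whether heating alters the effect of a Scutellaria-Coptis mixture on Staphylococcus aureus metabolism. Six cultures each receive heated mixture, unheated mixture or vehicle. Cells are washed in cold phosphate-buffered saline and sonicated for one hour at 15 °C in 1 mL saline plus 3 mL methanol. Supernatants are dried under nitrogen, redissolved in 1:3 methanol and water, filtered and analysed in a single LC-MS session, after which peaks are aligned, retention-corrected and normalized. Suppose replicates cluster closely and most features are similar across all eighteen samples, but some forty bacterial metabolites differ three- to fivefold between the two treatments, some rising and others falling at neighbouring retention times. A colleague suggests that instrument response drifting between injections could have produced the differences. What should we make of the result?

Your colleague's mechanism is real, since electrospray response can wander during a session, especially as the source gets dirty. However, that usually amounts to roughly tens of percent and tends to move many features together. Here it would have to produce three- to fivefold changes in opposite directions at neighbouring retention times, spare most other features and keep each group tight. Even if the groups were injected in blocks, that is a poor fit, and drift so large should leave obvious trends within each set of six.

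I also considered whether metabolites changed during the hour of sonication. Some labile compounds may be lost, but 75% methanol suppresses most enzyme activity and every sample received the same handling. That could limit which metabolites you see, but is unlikely to create forty large, reproducible differences between treatments.

I would take this as a real, selective difference in how the heated and unheated mixtures affect S. aureus metabolism. Compare each with vehicle to see whether heating strengthens, weakens or redirects the response, and confirm the key metabolites against standards before assigning pathways. Plotting their intensities against injection order is an easy way to answer your colleague from the existing data.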